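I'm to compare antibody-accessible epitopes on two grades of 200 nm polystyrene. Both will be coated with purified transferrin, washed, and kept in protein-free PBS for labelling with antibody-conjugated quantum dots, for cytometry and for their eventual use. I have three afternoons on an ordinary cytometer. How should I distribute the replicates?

This count rests on one kind of binding site, so could something be covering it? Mouse TMC1 takes up little surface label despite reaching the cell surface, probably because its reactive lysines are tucked away. On particles, 50% serum lowers labelling to 5–20% of the buffer value, probably by surrounding them with loosely held proteins.

That requires proteins in the medium, and mine has none at any stage. Buffer counts are the right ones, and serum controls would add nothing.

Each afternoon I'll run an independent coating of both grades side by side. I'll keep the settings fixed and the particles near 10¹¹/mL, so that each event sums many, then titrate the probe and compare the three pairs of plateaus.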